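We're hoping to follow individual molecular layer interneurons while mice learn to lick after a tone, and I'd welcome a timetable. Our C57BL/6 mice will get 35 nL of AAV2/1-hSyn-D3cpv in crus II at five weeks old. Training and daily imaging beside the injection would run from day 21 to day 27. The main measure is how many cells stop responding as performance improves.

You could mistake cell loss for learning. These interneurons are ready by days 3–4 and usable until around day 6. Blebbing and death follow, visibly but in unmeasured numbers. Extend imaging to about day 12 by giving 15% D-mannitol in PBS (30 mL/kg, intraperitoneally) 15 minutes before the virus and mounting the window 24 hours later. As an untried first timetable, habituate before surgery and image learning on days 4–10. Check pilot mice for blebs and missing cells every 2–3 days from day 3, and finish training 2–3 days before damage appears.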